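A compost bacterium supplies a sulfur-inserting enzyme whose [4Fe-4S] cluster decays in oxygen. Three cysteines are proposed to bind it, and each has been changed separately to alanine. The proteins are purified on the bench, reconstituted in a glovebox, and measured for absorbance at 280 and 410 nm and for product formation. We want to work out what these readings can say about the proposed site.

Absorbance at 410 nm arises mainly from bound cluster, while absorbance at 280 nm mainly tracks protein. For protein concentration c, path length l and occupied fraction f, A410 ≈ ε410 × f × c × l, and A280 ≈ ε280 × c × l. Division cancels c and l. Assuming similar extinction coefficients across variants gives:

R = (A410/A280 of variant)/(A410/A280 of wild type) ≈ f(variant)/f(wild type).

This is approximate because the cluster also absorbs at 280 nm.

Crucially, f depends on sample history. After purification, it reflects loading in cells and survival in air, so a missing ligand may halve R. Reconstitution removes oxygen and supplies excess iron and sulfide, probably filling even weakened sites. R can then approach one, with activity around two-thirds of normal. A single variant is therefore an unreliable negative control, and the procedure follows.

1. Build every single, every double and the triple, since further substitutions should overwhelm the site's tolerance. Check that they fold.
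2. Measure R immediately after purification, with matched air exposure, when poor retention is most visible.
3. Reconstitute identically, desalt, and measure R at matched concentrations. Include the triple, the candidate cluster-free control, to estimate nonspecific absorbance.
4. Assay equal protein amounts and plot them on one axis, replicating enough to detect a 30% drop. Raise variant loading only if pilot signals are weak.
5. Vary enzyme amount and time, because a nonlinear coupled assay can compress differences.
6. Replace any nearby cysteine alone and with its neighboring ligand. A sharp extra loss suggests that it stands in for that ligand.
7. Confirm cluster type by EPR and iron and sulfide analysis, because R cannot identify it.

Low initial R and progressive activity loss through the series support the assignment. The expected sizes have little evidence behind them, and many enzymes fail after one substitution, so let your own series establish the tolerance.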